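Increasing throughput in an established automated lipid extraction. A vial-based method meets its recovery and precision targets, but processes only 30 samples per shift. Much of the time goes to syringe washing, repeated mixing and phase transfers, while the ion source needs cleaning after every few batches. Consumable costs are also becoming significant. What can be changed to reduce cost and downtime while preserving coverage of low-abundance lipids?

Start by overlapping samples and mixing them in batches, since this saves time without changing the chemistry. Time one run to find the largest delays, then work through these changes:

- Replace repeated syringe mixing with 5 to 10 minutes of rack shaking, followed by batch centrifugation.
- Dedicate a syringe to clean solvents and dispense without touching samples, so it rarely needs washing. Reduce sample syringe washes stepwise, checking blanks after your most concentrated sample.
- Test one organic collection instead of two, if applicable, retaining the second if polar lipids suffer.
- Protect the source by staying clear of the interface, centrifuging reconstituted extracts and diverting the solvent front and column wash to waste. Inject less only if weak peaks allow it.
- Try halving the sample, solvent and reconstitution volumes together, which preserves concentration while saving solvent and standards. Eliminate intermediate vials.
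- Check full process blanks for siloxane peaks 74.019 Da apart. Shaking MTBE against repeatedly pierced PTFE/silicone septa extracts siloxanes, which can suppress weak lipids, though they may not explain your fouling. If they appear, switch to plain PTFE discs, with a conical side-port needle to avoid coring. The discs do not reseal, so keep queues short and cool.

Compare each change with the current method using six pooled replicates. Judge it on your weakest lipids, looking for recovery within about 15% of present values and no loss of features above the blank.

If that is still too slow, move to glass-coated 96-well plates with multichannel pipetting. Single-phase extraction with 1:1 butanol/methanol is faster again, but leaves more salt in the extract and may worsen your source fouling.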